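A handful of soiled bedding can rescue a test of how mouse pups approach their mother. On a completely clean floor, most pups may freeze, probably because the surroundings are unfamiliar. With home bedding mixed in, they move towards her. The general point is that a tidy test can omit what a subject needs to show an ability.

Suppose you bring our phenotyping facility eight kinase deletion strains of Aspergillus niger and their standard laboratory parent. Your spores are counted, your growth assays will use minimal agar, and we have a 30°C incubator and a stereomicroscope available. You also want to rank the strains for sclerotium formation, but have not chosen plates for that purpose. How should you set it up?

Choose carefully, because this measurement depends on the organism starting an activity that it can go without. If the surroundings never bring it out, normal and impaired subjects score alike. Ordinary agar is the fungal counterpart of the spotless floor. Your parent will make essentially no sclerotia on it, and real defects among the eight will be missed.

The resemblance stops short of the remedy, which has nothing to do with familiarity. Triton X-100 induces sclerotia by an unknown route, and only on suitable media. Minimal and complete media do not work, so order separate plates.

Ask for malt extract agar containing 10 mL Triton per litre. Spread 25–100 conidia per plate, favouring the low end, for example 100 µL at 250 conidia/mL. After six days at 30°C, count sclerotia per well-separated colony. Note colony size too, since detergent sensitivity can imitate a developmental defect, and rank mutants against a responding parent from the same run.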